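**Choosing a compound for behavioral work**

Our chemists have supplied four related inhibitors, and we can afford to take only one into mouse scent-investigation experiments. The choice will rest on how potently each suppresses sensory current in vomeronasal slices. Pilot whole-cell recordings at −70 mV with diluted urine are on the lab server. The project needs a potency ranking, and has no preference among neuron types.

Urine evokes only a few picoamperes here, so rankings based on partial block would largely reflect noise.

1. Stimulate with 10 nM 17β-estradiol 3,17-disulfate (E1050), because responders can give around 500 pA, making 20% block about 100 pA.
2. Screen many apical neurons, because responders are uncommon.
3. Confirm that amplitude locally, because the supporting evidence is limited.
4. Calculate 1 − I(drug)/I(control) at each concentration within each cell, because cells differ greatly. Verify washout.
5. Fit the curves and rank by apparent IC50, since the site of action remains untested.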